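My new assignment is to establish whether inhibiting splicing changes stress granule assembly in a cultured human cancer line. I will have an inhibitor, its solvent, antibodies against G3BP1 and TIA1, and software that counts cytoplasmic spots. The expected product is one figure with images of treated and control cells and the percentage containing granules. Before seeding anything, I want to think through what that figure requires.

The biggest requirement is a stress challenge. Unstressed controls sit near zero, so a drug that blocks assembly would look inactive. Such blocks are real: in U2OS cells, isoginkgetin (100 μM, 4 h) or pladienolide B (0.5 μM, 24 h) nearly abolishes arsenite-induced granules. Too little cytoplasmic mRNA is the likely reason, though isoginkgetin might instead affect translation or condensation.

First, I'll set up vehicle and inhibitor, each with and without 0.25 mM arsenite for the final 30 minutes, and stain for G3BP1 and eIF4B. Arsenite alone must produce granules in most cells, or I'll adjust its dose before going on.

Second, I'll measure granule area as well as the percentage of positive cells, at several pretreatment times. Six hours of pladienolide B leaves granules present but smaller, which a yes-or-no score would miss.

Third, I'll identify anything the inhibitor induces on its own. My two original antibodies can't do that, because madrasin makes G3BP1/TIA1 puncta that aren't canonical stress granules. I'll co-stain for eIF3b, eIF4B and RPS6. In separate wells I'll try cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM), with arsenite granules as controls that should respond to both. Madrasin puncta lack all three markers and resist both drugs. I'll judge the whole pattern together.

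Fourth, if granules are consistently fewer or smaller, I'll confirm with SF3B1 siRNA (72 h) or a second inhibitor, and with another stressor such as thapsigargin (1 μM, 1 h). Madrasin won't serve as that inhibitor, since most cells treated with it still form granules after arsenite. These are reasonable confirmations, not shown to be the best ones, and they won't prove that my compound works through splicing.

If it neither makes puncta nor alters arsenite granules, I'll report no detectable effect at the doses and times tested. The figure will have all four conditions either way.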